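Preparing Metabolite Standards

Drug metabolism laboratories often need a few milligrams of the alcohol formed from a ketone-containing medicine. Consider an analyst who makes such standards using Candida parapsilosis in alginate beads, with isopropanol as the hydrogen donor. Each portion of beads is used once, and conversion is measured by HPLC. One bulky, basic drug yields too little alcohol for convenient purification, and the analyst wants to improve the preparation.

The salt that sets the gel is a reaction variable. Calcium is customary because it is gentle, yet fresh zinc beads can reduce reluctant ketones much further, including those bearing amines. Gentleness may count for little here, because this yeast's carbonyl reductase, itself a zinc enzyme, can recycle NADH from isopropanol. Why zinc helps has not been established.

The analyst should therefore begin with zinc. Cells suspended in about 1.3% sodium alginate are dripped into chilled 2% w/v zinc chloride, cured for 12 hours and washed three times in 50 mM Tris at pH 7.5. The beads are shaken at 30 °C, at 0.3 g per mL of 25 mM Tris at pH 7.0, with 10 mM drug and 4% v/v isopropanol.

Support for this choice is narrow, so conversion and enantiomeric excess should be checked against matched calcium beads using the drug itself. An easy surrogate would conceal any difference. Calcium becomes the better starting point when beads must last many cycles, because zinc beads wear out sooner.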